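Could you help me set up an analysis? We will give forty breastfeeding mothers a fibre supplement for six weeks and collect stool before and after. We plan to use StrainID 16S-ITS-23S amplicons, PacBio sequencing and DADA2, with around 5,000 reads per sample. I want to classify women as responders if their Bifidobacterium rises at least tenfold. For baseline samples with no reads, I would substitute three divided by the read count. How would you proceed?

That substitution could manufacture responders. This workflow can give no reads for an abundant genus that it picks up in other samples, so a woman with plenty of Bifidobacterium throughout could appear to gain it. How often this happens is unknown, and labs' findings disagree, so begin by testing yours.

First, process a known mixture of gut bacteria, including your Bifidobacterium species, twice from extraction onward. Match reads to its reference sequences before and after filtering, and examine the unassigned reads. Every member should finish near its expected proportion in both runs. If software discards a genus, correct it and repeat. If the raw reads lack it, you need another assay that detects it in the mixture.

Next, check baseline zeros with short-read V3–V4 sequencing of bead-beaten DNA, including blanks for its higher background. Its detection limit is not established, so use targeted qPCR for numerical bounds.

With a passing mixture, your substitution gives a reasonable minimum fold change for the tested strains. Without one, record "not detected by this workflow" and leave those women unclassified until qPCR supports a baseline ceiling.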